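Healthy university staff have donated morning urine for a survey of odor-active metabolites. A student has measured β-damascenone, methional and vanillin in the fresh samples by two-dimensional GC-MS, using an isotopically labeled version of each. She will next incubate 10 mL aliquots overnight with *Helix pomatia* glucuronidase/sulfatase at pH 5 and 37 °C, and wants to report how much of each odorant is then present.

An incubated aliquot holds the odorant originally free, at concentration F, plus whatever treatment releases or forms, P. Its concentration is therefore F + P = kF, where k = 1 + P/F.

Inspecting functional groups only suggests whether a direct conjugate could contribute to P. It says nothing about other precursors or secondary reactions, and when F is tiny, even a little P makes k large. Thus methional, with no obvious conjugation site, can rise about tenfold, much like the phenol vanillin. Damascenone also lacks an obvious site and may rise about thirtyfold.

A curve covering analyte-to-label ratios of 1:5 to 5:1 tolerates only a fivefold underestimate, so assuming k = 1 would put either compound beyond it. To land in the middle, the student should add k × F × 10 ng of label after incubation, with F in µg/L, starting from those approximate factors.

Their basis is slim, especially for damascenone. She should check them on several donors, revise the spikes toward 1:1, and repeat any aliquot that still misses the range.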